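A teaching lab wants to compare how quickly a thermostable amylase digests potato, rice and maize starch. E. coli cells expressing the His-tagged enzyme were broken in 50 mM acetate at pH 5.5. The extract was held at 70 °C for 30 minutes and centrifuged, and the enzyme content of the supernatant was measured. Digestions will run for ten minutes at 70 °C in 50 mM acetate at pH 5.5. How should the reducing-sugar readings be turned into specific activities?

Begin with how the signal arises. Early in a digestion, product accumulates as P = a × m × f × t, where a is specific activity, m is the enzyme mass added, f is the fraction remaining dissolved and t is time. Dividing P by m × t therefore gives a × f.

That quotient understates activity if enzyme precipitates after its concentration is measured. This can happen when a stock is heat-enriched at neutral pH and then acidified for the assay, in which case unheated affinity purification is worth using.

Here the extract was heated, clarified and measured in the assay buffer itself. Anything that precipitated at pH 5.5 and 70 °C was removed before m was determined, and no pH shift follows. We can take f as approximately one and use the heated supernatant.

Run the normal pilot on a known starch to confirm solubility and linear product formation. Subtract blanks, convert readings to micromoles with a maltose standard curve, and report a = P / (m × t) in µmol per minute per milligram.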